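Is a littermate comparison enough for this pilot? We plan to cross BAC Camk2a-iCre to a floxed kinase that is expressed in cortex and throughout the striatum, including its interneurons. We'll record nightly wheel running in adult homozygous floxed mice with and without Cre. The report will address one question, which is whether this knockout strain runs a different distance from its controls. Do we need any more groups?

No, those two groups answer your question.

This driver does cause trouble when someone assigns a phenotype to a cell type. Besides projection neurons, it recombines in approximately 80% of striatal cholinergic interneurons, so a gene expressed in both will be deleted in both. Anyone claiming that projection neurons explain a behavior would need to co-stain knockouts and controls for choline acetyltransferase and the protein, then test the candidates more selectively.

Your report asks only whether the strain differs from its controls. Any deletion in interneurons is part of the genotype you are testing. A change in running is a phenotype of that knockout whichever cells produce it, so run the ordinary experiment:

1. Breed litters containing both Cre-positive and Cre-negative homozygous floxed mice, genotype them, and confirm deletion as you normally would.
2. Choose the main outcome beforehand, such as mean distance per night over a fixed period. Set group sizes from its expected variability and the smallest difference you care about.
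3. Draw both groups from several litters, balancing age and sex.
4. Give every mouse the same wheel type, light cycle and acclimation time. Record the genotypes side by side, with rack positions mixed.
5. Keep the person handling the data blind to genotype, and apply exclusion rules set in advance for problems such as jammed wheels.
6. Calculate one average per mouse, since repeated nights are not independent animals. Compare genotypes while accounting for sex and litter, and give the difference with its confidence interval.

If the groups differ, report that the Camk2a-iCre conditional knockout has a wheel-running phenotype. If they don't, report that none was detected, along with the effect sizes your interval excludes. Go ahead with the two groups you planned.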